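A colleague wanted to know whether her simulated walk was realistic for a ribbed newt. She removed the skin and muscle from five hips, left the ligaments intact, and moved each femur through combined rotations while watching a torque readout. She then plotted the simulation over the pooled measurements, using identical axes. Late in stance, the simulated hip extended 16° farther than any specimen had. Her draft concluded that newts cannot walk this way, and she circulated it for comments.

The measurements are careful, but the conclusion should go. Matching axes and monitoring torque do not turn five dissected hips into a ceiling for the species. Normal salamander walking can overshoot such measurements by something like 20°, while individual cadaver limits can lie 40° apart. That overshoot is sparsely documented and unexplained, so she needs checks of her own.

She should list each hip's maximum extension with its accompanying abduction and long-axis rotation. Next, she should withhold each hip in turn and see how far it exceeds the other four. For both those hips and the simulation, the gap to the nearest sampled pose is arccos((trace(AᵀB) − 1)/2), with the two poses expressed as rotation matrices A and B. This will miss any shortfall caused by handling all five too gently.

The most informative test is to compare the complete stride with biplanar X-ray recordings of walking newts. Meanwhile, provided the gap resembles specimen variation and the bones stay articulated without overlapping, she can write: "Extension exceeds our cadaver sample by 16°. The gait remains possible and awaits comparison with living animals."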